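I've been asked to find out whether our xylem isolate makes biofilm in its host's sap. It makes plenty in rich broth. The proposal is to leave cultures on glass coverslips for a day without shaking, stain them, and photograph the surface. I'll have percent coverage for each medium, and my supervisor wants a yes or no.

Heavy coverage would settle it, but a nearly clean coverslip wouldn't, since bare glass can limit biofilm in sap. A carboxymethyl cellulose–dopamine coat gives one Ralstonia strain around sixfold more coverage in tomato sap. I'll have to see whether ours responds too.

So if sap gives little, I'll run coated and uncoated coverslips side by side in it. From each I'll subtract its own cell-free blank, in case the coat holds stain. If coating still wins, I'll use it. Failing that, I'll look at nutrients, time and flow before saying no.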